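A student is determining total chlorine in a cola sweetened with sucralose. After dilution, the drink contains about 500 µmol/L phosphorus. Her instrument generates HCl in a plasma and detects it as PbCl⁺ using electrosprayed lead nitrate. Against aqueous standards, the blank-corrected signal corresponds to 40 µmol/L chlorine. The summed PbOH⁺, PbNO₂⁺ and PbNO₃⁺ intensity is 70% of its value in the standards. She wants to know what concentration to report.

Dividing 40 by 0.70 and reporting 57 µmol/L would probably overstate the chlorine by about 30%.

**Question 1. Why does that division fail?**

It treats every converted reagent ion as inactive. Phosphoric acid produces PbH₂PO₄⁺, which probably still exchanges its phosphate for chloride on meeting HCl, although that reaction is inferred. With lead, a 30% reagent loss to phosphorus should cost only about a tenth of the chlorine signal.

**Question 2. How can she tell whether a metal is likely to behave this way?**

She should consult aqueous formation constants, which are a guide to selectivity in the gas phase. Suitable metals are multiply charged, have a first chloride log K above 1, and bind chloride better than nitrate. She should check nitrite because the plasma supplies HNO₂, and avoid strong hydrolysis because it leaves few reagent ions. She can then compare sensitivity and reactivity, meaning sensitivity per total reagent intensity with hydrates included. Lead, bismuth and cadmium are far more reactive than unselective barium in an oxygen-rich plasma, and lead's sensitivity makes it worth keeping.

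**Question 3. How should she obtain a reportable value?**

She should hold chlorine constant while raising phosphorus to the sample's level, scanning broadly for new lead species. At each level she needs the chlorine response relative to a clean standard, S, and the remaining fraction of original reagent ions, f. Her result is 40/S, so an S of 0.9 would give about 44 µmol/L in the diluted drink.

Between levels, she can fit S ≈ f + α(1 − f), with α representing the converted ions' relative reactivity. This unvalidated formula must be refitted whenever the setup or matrix changes. Real drinks and higher phosphorus levels are untested, so she must check recovery from spiked cola. She should also inspect her blanks, as chloride in the lead salt can worsen the detection limit.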